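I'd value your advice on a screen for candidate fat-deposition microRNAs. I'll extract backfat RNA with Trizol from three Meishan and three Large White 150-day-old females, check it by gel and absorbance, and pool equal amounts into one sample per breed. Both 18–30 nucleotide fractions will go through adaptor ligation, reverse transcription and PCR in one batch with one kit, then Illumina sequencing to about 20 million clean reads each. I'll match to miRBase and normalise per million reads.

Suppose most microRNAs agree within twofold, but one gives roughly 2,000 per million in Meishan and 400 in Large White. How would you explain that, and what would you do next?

My first thought is ligation bias, since adaptors capture some microRNAs far better than others. But I'm comparing one sequence across two libraries made together, so that bias should cancel. The exception would be a breed variant or different end processing that changed capture fivefold. That is unlikely for any given microRNA, and I could see it in the reads. Per-million scaling isn't a good explanation either, because it would shift most microRNAs together.

Next I wonder whether the pools represent the breeds. With roughly 40,000 reads against 8,000, counting noise is negligible, but pooling hides individuals. If two Meishan females sat at 400 per million, the third would need about 5,200. A thirteenfold outlier is a lot to ask, although stray muscle or blood could produce one for a marker such as miR-1 or miR-451.

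I also ask what else differs at 150 days. Meishan females have usually reached puberty and are fatter, whereas Large Whites generally haven't reached it. That could contribute to a real expression difference, so it limits claims about cause without spoiling a candidate screen.

I'd read this as a microRNA that is probably about five times more abundant in the Meishan backfat, and a reasonable candidate. I'd check its identity and read sequences, then run stem-loop RT-qPCR on the six individual RNAs and additional animals, using stable reference RNAs. If the difference holds, I'd test a mimic and an inhibitor in porcine preadipocytes, measuring lipid accumulation and predicted targets to see whether it affects fat deposition.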